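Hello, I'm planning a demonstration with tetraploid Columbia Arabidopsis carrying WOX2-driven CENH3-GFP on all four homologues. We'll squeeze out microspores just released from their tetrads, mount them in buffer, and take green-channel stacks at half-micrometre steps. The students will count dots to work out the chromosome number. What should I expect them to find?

Most people would worry about spores failing to inherit the reporter, but with it on every homologue you can set that aside.

My concern is that everything green will be scored as target. When a specimen has a signal of its own at the measured wavelength, an absent target can look present. Some bacterial spore mutants almost devoid of dipicolinic acid still read high in its ultraviolet assay, because unidentified material absorbs there too.

Your equivalent is an autofluorescent dot that Arabidopsis meiocytes, tetrads and young microspores can show with no transgene at all. WOX2 labelling won't have started, so expect one dot, or none, instead of ten. Students could record a chromosome from something that isn't a centromere.

Give them late uninucleate microspores. The false dot disappears at the mid-uninucleate stage, and in these older, enlarged, vacuolate spores the reporter is visible in a single decondensed nucleus. Experience varies among labs, so before class compare reporter and nontransgenic bud series at fixed settings. At the right stage, counts should peak at ten, with some scatter from merged dots and real aneuploidy.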